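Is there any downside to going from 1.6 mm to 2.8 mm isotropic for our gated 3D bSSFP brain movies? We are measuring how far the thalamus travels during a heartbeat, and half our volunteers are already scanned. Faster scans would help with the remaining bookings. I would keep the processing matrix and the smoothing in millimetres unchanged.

Stay at 1.6 mm. If you extract motion with phase-based optical flow, voxels larger than about 1.8 mm can exaggerate displacement, even with those settings unchanged. You might expect big voxels to average movement away, but the algorithm works from intensity, and brightness swings where tissue and cerebrospinal fluid share a voxel may register as travel. The cause is unconfirmed and the evidence qualitative, so no conversion factor exists. Before any switch, scan one person twice at both sizes and see whether the gap exceeds ordinary repeat variation.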